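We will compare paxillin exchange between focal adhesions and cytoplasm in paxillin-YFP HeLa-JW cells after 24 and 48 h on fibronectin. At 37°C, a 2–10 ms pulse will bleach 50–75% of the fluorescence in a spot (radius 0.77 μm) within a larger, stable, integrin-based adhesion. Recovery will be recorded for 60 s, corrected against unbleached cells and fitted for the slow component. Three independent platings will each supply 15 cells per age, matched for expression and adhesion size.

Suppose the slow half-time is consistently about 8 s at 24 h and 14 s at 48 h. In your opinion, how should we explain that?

Spot photobleaching was developed on fluid membranes, where molecules refill the spot from the side, so it is worth asking whether the rest of your adhesion could do the same. That would require bound paxillin to move laterally at roughly 0.01–0.02 μm²/s. In a stable adhesion, however, it is attached to a scaffold anchored to fibronectin and actin, with little freedom to travel that far while bound. Molecules that detach and rebind pass through the cytoplasm, which is the exchange you want to measure.

Reading recovery as exchange also relies on a rapid supply of free protein. Cytoplasmic paxillin should cross your spot in roughly tens of milliseconds, over a hundred times faster than either half-time. Delivery would have to slow enormously to explain the difference, and matching expression and adhesion size makes altered supply less likely still.

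I would explain the result as slower paxillin exchange in the 48 h cultures. The apparent dissociation rate falls from about 0.087 to 0.050 s⁻¹, and mean residence time rises from about 12 to 20 s. That is consistent with adhesions stabilising over time on fibronectin, although it does not identify which interaction changed.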